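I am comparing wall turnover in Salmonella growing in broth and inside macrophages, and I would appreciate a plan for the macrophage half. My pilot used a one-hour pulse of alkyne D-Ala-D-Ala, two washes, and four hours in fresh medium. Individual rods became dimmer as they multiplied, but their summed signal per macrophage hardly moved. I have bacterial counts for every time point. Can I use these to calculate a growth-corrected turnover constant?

Your pilot measures net label retention, which no growth correction can convert into turnover. Free or precursor-bound probe may outlast the washes. Wall label obeys dL/dt = I − kL, where I is incorporation and k is the turnover constant, so continued supply can hold L near I/k even when k is large. You need to shut off I.

1. Choose a quick, reversible blocker and verify that bacteria given blocker and probe together stay unlabeled. Inspect the septa especially. *Salmonella* builds them independently of MreB, so MP265 or A22 may be insufficient. Avoid β-lactams, which allow incorporation, and D-cycloserine, which increases it.
2. Repeat your pulse and washes, then divide the wells among blocker, vehicle, and excess unlabeled D-Ala-D-Ala. The last arm cannot replace the first, because incorporation can continue despite competition.
3. Collect fixed samples at 0, 5, 15, 30, 45 and 60 minutes and every hour afterward.
4. Release additional wells from the block at one hour. Add no probe, and fix 30 and 60 minutes later. If lost signal returns, the bacteria are active and have a reservoir. Stronger recovery with D-cycloserine supports this, although recovery cannot separate stored probe from recycled label.
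5. Click-stain, subtract background, and integrate fluorescence per infected macrophage.
6. Fit the blocked series to L(t) = A·exp(−kt) + C, where A is the decaying signal and C is the plateau. The half-life is ln(2)/k.
7. Use a bacterial counterstain and a viability assay to rule out lysis and cell loss, then confirm with another blocker.

Describe k as label loss during synthesis arrest, because the treatment could change degradation. Evidence for hidden rapid turnover comes from *Chlamydia*, with its narrow peptidoglycan ring, and your full sacculus may really be long-lived. If the verified block and vehicle give matching curves, your original design is adequate.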